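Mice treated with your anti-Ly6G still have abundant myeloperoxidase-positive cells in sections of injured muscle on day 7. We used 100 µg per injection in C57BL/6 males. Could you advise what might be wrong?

The likeliest explanation is that neutrophils have returned by day 7, although some of your stained cells may not be neutrophils.

- Depletion with clone 1A8 is often partial and brief in C57BL/6 mice, because the marrow releases young neutrophils with less Ly6G. If you injected only once or every few days, start one day before injury and dose daily.
- Monocytes and some macrophages also contain myeloperoxidase, and macrophages usually dominate injured muscle by day 7. Co-stain for CD68 or F4/80 and S100A9, including a control without primary antibody.
- Mice can develop anti-rat antibodies after about a week. A murinised version reduces this problem in longer studies.

The quickest check is to co-stain your existing sections. Strong S100A9 staining with ring-shaped or segmented nuclei points to surviving neutrophils, whereas mostly macrophage staining means depletion may have worked.

Next time, check blood on days 1, 3 and 7, and muscle at harvest, in a few mice alongside isotype controls. Count CD11b-positive, Ly6C-intermediate, Siglec-F-negative cells, because the injected antibody masks surface Ly6G and can make depletion look complete.

If neutrophils persist, pilot 25 µg of rat 1A8 daily with 50 µg of anti-rat kappa (MAR 18.5) every other day, both intraperitoneally. Anti-Gr-1 is a poorer fallback because it also removes monocytes needed for muscle repair.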